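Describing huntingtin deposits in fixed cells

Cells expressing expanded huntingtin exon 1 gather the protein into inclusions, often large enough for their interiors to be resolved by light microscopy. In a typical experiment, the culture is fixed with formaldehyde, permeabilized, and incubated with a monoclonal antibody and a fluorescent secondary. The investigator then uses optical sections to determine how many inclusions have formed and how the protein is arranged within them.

A quick reading of such images mistakes the behavior of one antibody for the structure of the inclusion. Dark centers get reported as hollow or impenetrable, and unstained inclusions drop out of the count. Yet an inclusion that one clone merely outlines may be stained throughout by another, even when both bind the proline-rich domain. The essential precaution is to view two epitopes in the same inclusion.

Begin by establishing each antibody's binding site. Clones against the C-terminus or the mixed segment between the proline repeats usually show diffuse protein and rims. Clones against the pure repeats can show interiors, although they stain diffuse protein poorly and overlook some inclusions. Clones against the hydrophobic face of the N-terminal helix show diffuse protein well and inclusions weakly.

Next, apply a rim antibody together with a proline-repeat antibody from another host species. Include untransfected cells, and omit epitope retrieval because it may change the contrast of interest. Test several clones, since success at one glutamine length does not guarantee success at another.

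Finally, plot both signals across each inclusion's center. Classify everything visible in either channel as ringed, filled or unlabeled, separately for each antibody.

A ring filled by the partner antibody argues against general IgG exclusion and is reported as a difference in epitope availability. Rings with all clones leave penetration, masking and epitope loss undecided, and a fluorescent tag reveals only whether protein is present. Where just one antibody is available, report its epitope at the rim and state that this appearance varies with the clone.

Brightness establishes neither protein amount nor a particular fold, because closely packed epitopes probably allow both antibody arms to bind. These staining tendencies also rest on limited, mostly qualitative imaging, so verify them in each new preparation, where penetration may still be limiting. Their relation to toxicity is unknown.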